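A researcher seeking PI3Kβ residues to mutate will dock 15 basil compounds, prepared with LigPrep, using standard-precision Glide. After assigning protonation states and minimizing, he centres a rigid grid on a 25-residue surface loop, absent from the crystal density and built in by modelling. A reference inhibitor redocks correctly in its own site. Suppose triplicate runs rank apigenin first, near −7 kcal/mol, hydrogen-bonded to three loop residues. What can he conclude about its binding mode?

The pose can be no more reliable than the surface it was docked against. A 25-residue loop absent from the density is probably mobile or disordered, and modelling a loop that long can easily misplace it by several ångströms. Minimization relieves clashes without finding the true conformation. Since a shift of roughly one ångström can break a hydrogen bond, the likely error is ample to change all three contacts. Rigid docking also omits the cost of ordering the loop and treats competition from water crudely, so a shallow modelled pocket may vanish in solution.

The reference inhibitor does not calibrate this error. It returns to an experimentally determined pocket already shaped around it, whereas apigenin meets guessed coordinates elsewhere. Nor does the error cancel across the 15 compounds, because each invented groove favours particular shapes and donor positions. Triplicate runs simply reuse that groove. A score near −7 kcal/mol is unremarkable for a flat polyphenol and is not a measured affinity, and a grid centred on the loop never lets the ATP pocket, a more plausible flavone site, compete fairly.

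He can conclude only that apigenin fits this one model of the loop. The pose is probably an artefact and does not justify choosing those three residues for mutation. He should first establish binding or inhibition, with detergent to control aggregation, and test ATP competition. If evidence points outside the ATP site, loop deletion or hydrogen–deuterium exchange could test the loop's involvement before individual residues are chosen.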